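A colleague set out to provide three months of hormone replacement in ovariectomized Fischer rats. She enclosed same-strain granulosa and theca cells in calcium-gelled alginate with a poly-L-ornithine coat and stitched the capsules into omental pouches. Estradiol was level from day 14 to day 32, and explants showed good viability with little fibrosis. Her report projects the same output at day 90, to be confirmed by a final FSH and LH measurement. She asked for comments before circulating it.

Measure estradiol itself every week until day 90. Her sampling ends too soon, since output from such capsules can start sinking around days 40-60. FSH and LH may stay suppressed, progesterone steady and explants viable, so her confirmation could pass regardless. Should estradiol alone drop, she should examine the gel for calcification before blaming luteinization, then run strontium-gelled capsules beside calcium ones. That remedy is promising but lightly tested. Calcium performs differently between labs, for unexplained reasons, so the report should wait for her own curve.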